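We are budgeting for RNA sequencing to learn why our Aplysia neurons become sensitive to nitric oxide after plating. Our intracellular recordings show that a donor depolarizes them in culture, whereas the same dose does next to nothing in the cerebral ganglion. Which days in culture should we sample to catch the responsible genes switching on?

First establish that they gain sensitivity at all. Nitric oxide from neighboring cells may saturate the response in the ganglion, and plating would simply remove that supply. Block synthesis in ganglia with 1 mM L-NAME plus 100 µM 7-nitroindazole, initially for one to two hours, and reapply your dose. Compare the voltage change with that in time-matched vehicle ganglia. Recovery toward the culture response means that the machinery was already present, which undermines your sequencing rationale. The precedent is limited to one snail cell type, so check before choosing sampling days.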